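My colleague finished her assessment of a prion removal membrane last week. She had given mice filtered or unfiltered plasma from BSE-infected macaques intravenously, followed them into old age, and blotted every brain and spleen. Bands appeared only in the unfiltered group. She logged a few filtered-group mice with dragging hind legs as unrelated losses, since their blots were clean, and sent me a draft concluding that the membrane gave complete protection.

That conclusion is premature. Plasma recipients can have transmissible disease without detectable abnormal prion protein, or deposits that only spinal cord immunohistochemistry reveals. Her weak mice may therefore be membrane failures, as may some healthy survivors. She should immunostain cervical, thoracic and lumbar cord from every mouse and read brain and cord lesions blind against aged uninfected controls. She should then recalculate 1 − (filtered attack rate/unfiltered attack rate), adding first the stain-positive mice and then those with unexplained signs or lesions. If protection shrinks, the membrane may be changing how disease presents.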